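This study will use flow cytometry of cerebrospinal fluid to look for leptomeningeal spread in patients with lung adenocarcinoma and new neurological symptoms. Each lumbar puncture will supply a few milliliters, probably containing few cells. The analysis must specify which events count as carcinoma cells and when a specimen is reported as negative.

A hasty report could call a specimen negative while tumor cells sat outside the EpCAM-positive, CD45-negative gate. In the blood of lung cancer patients, some imaged tumor cells carry CD45. That does not establish the same for spinal fluid, so we will look before excluding anything.

Specimens will be Fc-blocked and stained fresh, without CD45 depletion. A pooled channel containing CD3, CD14, CD16, CD19, CD20 and CD56 will identify leukocytes. Live, EpCAM-positive cells lacking this lineage signal will form the main candidate group, tabulated by CD45 status.

This gate offers only partial recovery, since certain tumor cells in blood also bear CD3, CD14 or CD16. EpCAM-positive events with lineage signal will therefore form a second group. We will image both groups for single, nucleated cells of malignant appearance and, where numbers permit, compare their copy-number profiles with the patient's leukocytes. Spare diagnostic fluid from people without cancer will define background.

Leukocytes and doublets will be rejected. We will report a specimen as negative by cytometry only when neither group contains tumor-like cells above background.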